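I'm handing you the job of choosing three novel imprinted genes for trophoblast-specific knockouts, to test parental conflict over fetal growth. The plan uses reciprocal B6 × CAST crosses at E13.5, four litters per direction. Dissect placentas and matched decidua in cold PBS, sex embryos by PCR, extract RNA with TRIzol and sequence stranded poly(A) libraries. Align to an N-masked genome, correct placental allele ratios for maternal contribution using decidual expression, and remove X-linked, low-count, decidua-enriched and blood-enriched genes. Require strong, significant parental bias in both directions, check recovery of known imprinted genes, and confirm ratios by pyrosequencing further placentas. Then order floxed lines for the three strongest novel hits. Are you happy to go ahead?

Before committing to three mouse lines, I would ask what besides imprinting could give a parental bias in both crosses. Strain effects and mapping bias follow the allele, so reciprocal crosses and N-masking deal with them. Removing X-linked genes handles paternal X inactivation. Cold PBS, TRIzol and poly(A) selection may affect which transcripts you recover, but should not favour a parent.

Dissection does favour one, because it brings maternal cells along with the placenta. Your correction and filters should remove most of the signal from adhering decidua and blood. However, they assume that maternal cells inside the placenta express what those reference tissues do. Maternal immune or stromal cells in contact with trophoblast may strongly express genes that are scarce in bulk decidua. Such genes would be undercorrected, pass the filters and appear maternally expressed in both directions.

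Even a few could dominate your shortlist, since many of the strongest real imprinted genes are already known. Recovering those genes shows sensitivity without excluding false positives, and pyrosequencing similarly dissected placentas would reproduce the contamination. A trophoblast knockout could then target a gene that trophoblast never expresses. Paternally expressed hits are not vulnerable to this artefact.

I would run the screen, but add one test before ordering a line for any maternally expressed hit. Cross F1 females to B6 males, identify embryos that are B6/B6 at the candidate locus, and pyrosequence their placental cDNA. Any CAST transcript must come from the mother's own cells, and represents roughly half of their contribution, allowing for strain effects. Keep only candidates whose bias clearly exceeds what that contribution explains. I cannot say that your top three will be false, but I am fairly confident that the risk justifies one extra cross.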